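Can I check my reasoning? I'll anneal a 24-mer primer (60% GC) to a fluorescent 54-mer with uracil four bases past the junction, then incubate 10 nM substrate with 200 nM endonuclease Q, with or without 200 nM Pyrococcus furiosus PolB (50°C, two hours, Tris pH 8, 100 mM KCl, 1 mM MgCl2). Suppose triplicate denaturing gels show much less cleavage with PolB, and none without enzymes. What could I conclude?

You could conclude that PolB inhibits endonuclease Q cleavage of this substrate, most likely by shielding the uracil. Archaeal family B polymerases bind template uracil tightly about four bases ahead of the junction, exactly where yours sits, and 200 nM is ample to cover 10 nM DNA.

Would the primer stay annealed at 50°C, though? A 24-mer with 60% GC should melt at roughly 65–70°C at your salt and strand concentrations. That leaves a comfortable margin, so the enzymes will meet the intended junction.

The uncut enzyme-free control rules out spontaneous breakage, so the reduced cleavage fits PolB occupying the lesion and restricting the nuclease's access.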